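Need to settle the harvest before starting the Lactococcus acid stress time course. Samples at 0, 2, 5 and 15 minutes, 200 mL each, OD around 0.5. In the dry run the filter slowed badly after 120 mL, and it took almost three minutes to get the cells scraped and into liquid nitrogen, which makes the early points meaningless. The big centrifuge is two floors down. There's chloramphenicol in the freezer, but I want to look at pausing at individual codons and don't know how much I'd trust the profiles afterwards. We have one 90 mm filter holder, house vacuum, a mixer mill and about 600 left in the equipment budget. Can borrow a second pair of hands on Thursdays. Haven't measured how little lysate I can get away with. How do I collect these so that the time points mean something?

I'd skip filtration and freeze the whole culture directly in liquid nitrogen. That stops translation within seconds and avoids the codon-specific pauses that both filtration and chloramphenicol can introduce. Mohammad, Green and Buskirk (2019) describe this for E. coli, so I'll need a Lactococcus pilot.

I'll start with 50 mL per point, sprayed or dripped into plenty of nitrogen in separate open containers, then stored at -80 °C. I'll mill it with frozen 10x lysis buffer, aiming for about 150 mM final MgCl2 to stop elongation on thawing. Ribosomes then need pelleting through sucrose into normal digestion buffer, since high magnesium inhibits MNase. That means booking an ultracentrifuge, but distance no longer matters. I should also check that the buffer brings acidified medium to pH 7.5 to 8 without precipitation.

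First Thursday, I'll freeze 25, 50 and 100 mL and compare RNA yield and polysomes. Real runs go on Thursdays too, with one person sampling and the other handling nitrogen and recording actual freezing times. Zero comes just before the acid. The budget goes on larger milling jars if needed.

If recovery is too poor, I'll filter 50 to 75 mL, well below the clogging point, and plunge the whole membrane without scraping. I'd use that for every point and treat serine and glycine pauses cautiously.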